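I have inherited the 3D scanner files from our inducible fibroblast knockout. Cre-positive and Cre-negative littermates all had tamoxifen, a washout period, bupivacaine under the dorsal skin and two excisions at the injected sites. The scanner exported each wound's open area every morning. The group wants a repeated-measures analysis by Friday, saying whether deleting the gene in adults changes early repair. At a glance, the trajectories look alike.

The usual analysis would fit genotype by time and ignore bupivacaine because every mouse had it. That assumes the drug costs both genotypes equally. It can actually slow closure for days after the numbness ends and remove the controls' advantage, while everything still closes on schedule. A precise scanner cannot recover a difference the injection has erased.

What I need most is the comparison without the drug. I will randomise Cre-positive and Cre-negative mice to saline or bupivacaine in the same sessions. Our vet can help choose other pain relief for all four arms, bearing in mind that systemic drugs may also alter healing.

I will divide each scanned area by its day 0 value to get f(t), then sum [f(t) + f(t+1)]/2 across daily intervals, analysing days 0–5 separately. Averaging the two wounds gives one value per mouse. My contrast is (deleted − control) with saline minus (deleted − control) with bupivacaine, with a confidence interval. Pilot variance will set the group sizes for that contrast.

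The evidence for masking is narrow and laboratories disagree, so I must check it here. The sign would be slower closure in drug-treated controls together with a smaller genotype gap.

Background can also hide a phenotype, so I will confirm that our strain expresses the gene in skin and try a second strain before generalising. Any deficit needs a rescue. If the product acts outside cells, I can put protein on one wound and vehicle on its partner.

Friday's summary, if the model finds nothing, will say that no difference was detected under local bupivacaine, that the drug may conceal one, and that the gene's role is still open.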